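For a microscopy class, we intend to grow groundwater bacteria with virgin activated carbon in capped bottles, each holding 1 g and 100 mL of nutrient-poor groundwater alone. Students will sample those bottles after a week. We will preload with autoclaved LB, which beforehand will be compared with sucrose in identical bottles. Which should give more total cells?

Comments. Stray organisms from the broth are no concern, since it is autoclaved.

Testing on a restricted diet can distort a comparison, as when separated mouse pups look stressed on low-protein gel, possibly from malnutrition. Bottles likewise underrate sucrose for columns, probably because flow keeps bringing nitrogen and phosphorus.

That error needs a final system better supplied than the trial. Your class uses the very same closed bottles, so the starting minerals are the whole supply. LB brings its own, and should give around ten times more cells or better. Keep the plan.

1. Load about 10 mg LB carbon per dry gram for 24 hours.
2. Rinse briefly and add the groundwater.
3. Incubate for a week and sample.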